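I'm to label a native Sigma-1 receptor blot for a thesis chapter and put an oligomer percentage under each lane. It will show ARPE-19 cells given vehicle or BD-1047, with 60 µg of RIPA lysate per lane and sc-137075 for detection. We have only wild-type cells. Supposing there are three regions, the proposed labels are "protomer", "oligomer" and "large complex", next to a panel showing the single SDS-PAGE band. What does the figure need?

The label "large complex" has to go. With these cells, this lysate and this antibody, the top region stays about as strong when the receptor is knocked out. It is essentially background, and counting it would push every percentage upward. I can't lean on the neighboring panel either, because that only shows specificity for denatured samples.

Ideally I'd put knockout lysate on the same native gel and label as receptor only what disappears. With wild-type cells alone, my assignments will be provisional and will rest on the antagonist. I'll take an unsaturated image and find the lower region that loses signal with BD-1047 and the middle region that gains it.

The lower bracket will read "protomers, possibly with dimers", the middle "oligomers", and the top "non-specific, not quantified". The legend will explain that I assigned the first two from the drug shift.

Then I'll draw two boxes per lane, keeping their boundaries the same across treatments, and print 100 × middle/(middle + lower) underneath.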